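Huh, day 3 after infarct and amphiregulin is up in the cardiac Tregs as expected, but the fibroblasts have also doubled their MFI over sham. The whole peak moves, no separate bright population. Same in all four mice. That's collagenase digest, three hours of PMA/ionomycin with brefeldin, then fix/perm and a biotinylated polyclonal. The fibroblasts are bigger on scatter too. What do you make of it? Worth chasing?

My best bet is background. Larger, activated fibroblasts have more autofluorescence and bind more antibody, which could easily double the whole peak. Four mice would reproduce that just as well as real expression. Fibroblasts can make amphiregulin, though, so it's worth one controlled experiment.

I'd consider these explanations, in order:

1. Size and autofluorescence have increased. Run an FMO for sham and infarct separately, subtract each from its own stained sample, and compare cells of similar scatter. If possible, use streptavidin-APC or Alexa Fluor 647, since cardiac autofluorescence is lower in the far red.

2. Streptavidin is detecting endogenous biotin. Permeabilization exposes mitochondrial biotin, and bigger cells may have more. Include a streptavidin-only control for both groups, and apply a streptavidin/biotin block after permeabilization, before the primary.

3. The polyclonal is sticking. Titrate it on infarct cells, block with 5% serum from its host species, and compare with matched biotinylated IgG. Knockout infarct tissue is the best control if you can get it.

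4. The fibroblasts are making amphiregulin. Compare cells with and without brefeldin, both stimulated and unstimulated. Accumulation with brefeldin supports synthesis, although a flat result doesn't exclude existing membrane precursor.

5. They may have captured it from other cells. Amphiregulin binds heparan sulfate and EGFR, and your stain also sees surface protein, which brefeldin won't remove and control IgG won't reveal. Stain one aliquot intact and cold before fix/perm, and compare it with your usual stain, each minus its own background. Mostly surface signal with little transcript suggests capture. You need both, since their own precursor also sits on the surface.

Start with your existing files. Check an empty channel near the amphiregulin detector and compare MFI within a narrow scatter gate. If the empty channel also doubles, or size matching removes the difference, background is very likely.

Next time, alongside those controls, sort a few thousand unstimulated fibroblasts per heart (PDGFRα positive, CD45 and CD31 negative) straight into lysis buffer for Areg qPCR, with Tregs as the positive control. Match digestion times, since digestion itself can induce Areg. Public infarct single-cell datasets offer a free first look.

I'd chase it if the shift survives the controls and the transcript rises, confirming with RNAscope for Areg and Pdgfra on sections. Otherwise, stay with the Tregs.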